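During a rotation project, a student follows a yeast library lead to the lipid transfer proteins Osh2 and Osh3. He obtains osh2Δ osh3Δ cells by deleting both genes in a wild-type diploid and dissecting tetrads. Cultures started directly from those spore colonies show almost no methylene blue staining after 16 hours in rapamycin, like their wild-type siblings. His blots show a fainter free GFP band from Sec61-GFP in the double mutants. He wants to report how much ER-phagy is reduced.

Quantify the existing 16-hour blots as free GFP divided by free plus fused GFP, normalized to wild type.

**When would that endpoint mislead?** It misleads when cells die during treatment, as fresh knockouts may even though a suppressed library copy survives.

**Does that apply here?** It does not. These mutants came straight from spores and remain alive at harvest, so acute depletion and an earlier readout are unnecessary.

**What can he report?** He can report the normalized ratio across independent segregants, reading a lower value as reduced ER reporter degradation.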